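Motor proteins spaced every 80 Å along a microtubule produce a diffraction line that microscopists use to estimate coverage. The line depends on the motors holding still as well as being bound, so a floppy mutant can coat the filament and be scored as sparse.

Plant imaging has a similar blind spot. A fluorescent sensor is supposed to move to root cell membranes when a signalling lipid accumulates, but can stay put despite a large increase. The reason is unresolved, although competition from native proteins is possible.

In both, the thing sought is present, but the conditions for seeing it are unmet. We ask users to consider this with bookings like the following.

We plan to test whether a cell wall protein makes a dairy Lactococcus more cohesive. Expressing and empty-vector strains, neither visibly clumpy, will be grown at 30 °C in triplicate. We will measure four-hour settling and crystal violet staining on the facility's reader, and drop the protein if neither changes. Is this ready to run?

Cohesion here is the equivalent of motor binding or lipid accumulation. The added conditions are that suspended cells gather into sinking clumps, or that they attach to the plate. Your rule could therefore reject a protein that works only when cells are pressed together. Such proteins occur in a marine bacterium, although the evidence is narrow and your organism needs its own check.

Before dropping anything, add a pellet dispersal run. Start with 5 mL at OD600 0.5 in identical 15 mL tubes, spun at 3,200 × g for five minutes. Do not decant or vortex. Roll at 33 rpm and read the upper liquid at 0, 30, 45, 60, 90 and 120 minutes. Tune the spin and times for gradual release of the control, then compare areas under the curves. Greater cohesion should give a smaller area.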